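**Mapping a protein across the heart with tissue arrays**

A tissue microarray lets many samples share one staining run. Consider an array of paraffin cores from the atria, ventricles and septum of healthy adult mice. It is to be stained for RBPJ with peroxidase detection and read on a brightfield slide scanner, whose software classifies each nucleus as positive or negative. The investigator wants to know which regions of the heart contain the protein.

Most people would order any anti-RBPJ antibody sold for tissue staining, but the clone determines what gets mapped. T6709 tracks Notch activation and leaves unstressed adult heart nearly blank, so the scanner would classify nuclei that contain RBPJ as negative. Stain the array with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4. Use heat retrieval at pH 9 and start at 1:300. Because results differ between laboratories, first check both clones on adjacent sections of resting heart, including injured heart as a positive control for T6709.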